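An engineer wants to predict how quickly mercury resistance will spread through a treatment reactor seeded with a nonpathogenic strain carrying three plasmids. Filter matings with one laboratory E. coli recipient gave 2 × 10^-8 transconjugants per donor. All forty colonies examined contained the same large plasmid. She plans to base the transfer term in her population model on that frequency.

Consider what must happen before a colony appears. For route i, let r(i) be the frequency of any necessary rearrangement, c(i) the product's conjugation frequency, and e(i,j) its relative recovery in recipient j. Roughly,

f(j) = Σ r(i) × c(i) × e(i,j).

First, a route with e near zero stays invisible however many colonies she examines. Recovery can differ even between recA⁻ laboratory E. coli strains, so she must vary j. She should mate four donor cultures with each of three counterselectable lineages, then classify 20–30 colonies per recipient by gene, replicons and plasmid structure. Laboratories report mixed findings on recipient effects, and comparing her separate tallies checks for one.

Second, f confounds r with c, although a rearranged plasmid need not rearrange again. She should transform each product into one plasmid-free host and mate it with both a common recipient and the original one. If the conjugative plasmid transfers at 10^-2, then r ≈ f/c = 2 × 10^-6, and her model could understate onward transfer 500,000-fold.

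She therefore needs separate formation and spread terms for each product, without treating recovered proportions as reactor rates.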